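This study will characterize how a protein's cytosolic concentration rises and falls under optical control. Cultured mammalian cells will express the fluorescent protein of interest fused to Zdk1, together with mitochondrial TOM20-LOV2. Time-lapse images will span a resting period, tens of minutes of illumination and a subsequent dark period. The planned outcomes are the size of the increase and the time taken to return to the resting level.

The customary analysis averages all cells and fits a decay to baseline, which assumes that every cell recaptures its cargo. Fast LOV2 reversion cannot ensure this. The unmodified anchor tends to aggregate, and cytosolic levels may stay high after an excellent release.

We will therefore pilot the intended exposure with dim light and at least 30 minutes of darkness. Unless recapture is complete, we will adopt an anchor with moxBFP between coiled-coil linkers separating TOM20 from LOV2, and image the tag only afterward. We will at least double the sample, as even this version may recover in only about half of cells. That allowance rests on a single cargo and cell line.

Cytosolic signal will be the bleach-corrected epifluorescence minimum in a region excluding the nucleus and dense mitochondria. Each cell's recovery will equal its dark-phase decrease divided by its light-induced increase, with images checked for mitochondrial return and aggregates. Declining traces will be fitted individually with both plateau and rate free. We will report return times for recovering cells alongside the number that failed.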